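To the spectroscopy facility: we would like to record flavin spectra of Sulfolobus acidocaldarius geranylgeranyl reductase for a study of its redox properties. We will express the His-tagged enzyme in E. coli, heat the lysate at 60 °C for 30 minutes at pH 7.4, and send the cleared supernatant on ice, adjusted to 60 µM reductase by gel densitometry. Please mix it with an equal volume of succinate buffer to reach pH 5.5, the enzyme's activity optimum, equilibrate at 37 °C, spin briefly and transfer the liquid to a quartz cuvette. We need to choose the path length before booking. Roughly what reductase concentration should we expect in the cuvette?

Equal-volume mixing turns 60 µM into 30 µM, provided the protein stays dissolved. That arithmetic is reliable for a purified protein diluted into a buffer in which it is known to be soluble. Here the sample is a heat-cleared lysate, its pH falls by almost two units, and anything insoluble is removed before measurement.

Thermal unfolding is unlikely to matter, since an enzyme from a thermophile that survives 60 °C should tolerate 37 °C. Densitometry adds perhaps a few tens of percent of uncertainty, too little to change the cuvette. Incomplete flavin loading would weaken the spectrum without altering the protein concentration.

Solubility at pH 5.5 is less secure. The organism grows in acid but keeps its cytoplasm near pH 6.5, and an activity optimum does not establish solubility at roughly 1.5 mg/mL. Moreover, heating at pH 7.4 removes only what precipitates at pH 7.4. The supernatant retains nucleic acids and some host proteins, many of which approach their isoelectric points on acidification. Meanwhile the reductase and its His tag gain positive charge, favouring association with nucleic acids and aggregating host material. Even folded enzyme could therefore enter the pellet, leaving a clear but depleted liquid.

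With a flavin extinction coefficient near 11,000 per molar per centimetre, 30 µM gives an absorbance of about 0.33 over 1 cm at 450 nm, and 10 µM gives about 0.11. Neither calls for a shorter path.

Book a 1 cm cuvette and plan on roughly 10 µM, with 30 µM as the ceiling. Substantial precipitation at pH 5.5 is an unproven risk, judged somewhat more likely than not, and the planning figure could be off severalfold. Measure the reductase remaining after the final spin by densitometry before interpreting the spectra.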